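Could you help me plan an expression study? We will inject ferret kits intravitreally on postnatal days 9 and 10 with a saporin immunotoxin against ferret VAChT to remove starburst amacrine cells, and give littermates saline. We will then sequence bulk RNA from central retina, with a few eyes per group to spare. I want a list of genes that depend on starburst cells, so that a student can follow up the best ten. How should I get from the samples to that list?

A hasty list would present horizontal cell transcripts as starburst-dependent genes. In developing central ferret retina, this treatment removes about 90% of horizontal cells, a loss as severe as that of its target, and thins the retina. The antibody stains selectively and most ganglion cells survive, so neither check will warn you. Your spare eyes are needed to establish which cells you are sequencing.

1. Fix treated and saline retinae in 4% paraformaldehyde for 10 minutes, immerse them in 30% sucrose and cut 18 μm cryosections.
2. Block for 4 hours in 10% donkey serum with 0.3% Triton X-100.
3. Incubate sections overnight at 4°C with antibodies to ChAT (1:50), Brn3a (1:50), recoverin (1:1,000), calbindin (1:1,000) or calretinin (1:500). The last two matter most, because the starburst, ganglion cell and photoreceptor markers miss horizontal cell loss.
4. Wash, apply secondaries (1:200) for 2 hours, wash again and mount with DAPI.
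5. Count each class through the full retinal depth in two 1-mm fields, 500 μm either side of the optic nerve head, in four to six sections per retina. Recognize horizontal cells by their position at the outer edge of the inner nuclear layer. Measure retinal thickness too.
6. Run the differential expression analysis with animals as replicates, and read the results beside the counts. A transcript can fall in bulk tissue simply because the cells that make it are gone.

The counts will not tell you which loss changed a gene's expression in the surviving cells. To isolate the starburst contribution, the first thing to try is an independent, more selective manipulation.

Expect several classes to be depleted. Give your student a list headed "Genes altered by immunotoxin treatment," flag the known markers of every depleted class, and choose the ten as candidate responses to a general disruption of retinal circuitry.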